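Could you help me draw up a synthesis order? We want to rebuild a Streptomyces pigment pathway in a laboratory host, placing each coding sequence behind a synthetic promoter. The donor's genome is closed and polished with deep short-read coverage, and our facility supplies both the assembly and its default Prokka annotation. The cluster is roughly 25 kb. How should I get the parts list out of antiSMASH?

Sequencing errors are the usual fear when ordering genes, but your deep polishing makes them unlikely.

What matters more is that you need a complete inventory, and one possible source has already been pruned by a yes-or-no rule. Such pruning removes real items that don't fit expectations. In RNA-binding assays, for instance, reading only a protein's main gel band can miss binding confined to a scarce, slower form. Why that form differs is unknown, but the logic carries over.

For you, the ignored band would be an enzyme gene that happens to span a predicted RNA. It would never be ordered, and if the rebuilt pathway stalled, you might blame the host.

Default Prokka leaves out coding sequences that overlap RNA predictions, even a shaky tRNA on the reverse strand, and antiSMASH won't fill holes in an annotated record. So run it on the unannotated assembly with `--genefinding-tool prodigal --cb-knownclusters`, and compare your list with the characterised relatives that it finds. Use tblastn to look for any gene that they have and you seem to lack. Where a full-length reading frame conflicts with a tRNA but has close homologues in the same position, include it in the order.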